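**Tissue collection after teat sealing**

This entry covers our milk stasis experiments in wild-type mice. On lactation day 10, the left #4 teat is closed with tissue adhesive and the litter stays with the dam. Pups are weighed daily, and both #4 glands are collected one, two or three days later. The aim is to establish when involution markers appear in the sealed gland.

1. Collect the #4 pair as planned. Thoracic #3 is also required when investigating unexplained poor pup growth, since it can regress while #4 appears unaffected. Here we choose which gland undergoes stasis and ask only about that gland, so further positions are unnecessary.
2. Check daily that the seal holds and the right teat is suckled. A leak weakens the treatment, and an abandoned control will itself involute.
3. Photograph and weigh each gland. Retained milk can initially make the sealed side heavier, so weight alone cannot stage regression.
4. Fix matching portions and freeze the remainder without the lymph node, which would add lymphoid protein to the lysate.
5. Measure alveolar abundance, nuclei per area, pSTAT3, pSTAT5, cleaved caspase-3 and β-casein. Signaling changes precede alveolar loss, so both kinds of readout are needed.
6. Compare sealed with open glands within each dam at each time, which controls for circulating hormones. Count dams as replicates, because fields from one animal are not independent.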